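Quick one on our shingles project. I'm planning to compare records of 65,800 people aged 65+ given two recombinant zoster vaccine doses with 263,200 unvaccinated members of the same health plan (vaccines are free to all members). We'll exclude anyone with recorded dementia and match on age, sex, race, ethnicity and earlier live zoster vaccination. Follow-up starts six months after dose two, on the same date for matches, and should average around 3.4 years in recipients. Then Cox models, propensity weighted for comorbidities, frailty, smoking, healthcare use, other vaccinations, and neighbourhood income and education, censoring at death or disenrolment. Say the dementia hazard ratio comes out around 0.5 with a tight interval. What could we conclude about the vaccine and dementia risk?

The step doing more than its intended job is requiring two doses. It also selects people organised and well enough to return for an unpleasant injection. Meanwhile, excluding recorded dementia leaves in people with undiagnosed decline, who are less likely to get vaccinated and much more likely to be diagnosed soon. That decline lasts years, so a six-month lag removes little of it. Free vaccination and your weighting help, but records capture cognition and family support poorly.

Could that be big enough? As a rough illustration, if 3% of recipients and 8% of comparators had unrecorded impairment carrying ten times the diagnosis rate, an inert vaccine would give a hazard ratio near 0.74. Explaining all of 0.5 takes a larger imbalance, but explaining a good part is easy, and a tight interval doesn't guard against it.

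You could conclude that vaccination is associated with half the rate of diagnosed dementia, but that probably overstates any protection and doesn't establish causation. I'd add a comparison with recipients of another vaccine, such as Tdap, along with longer lags and a negative control outcome. I'd expect the Tdap comparison to move the ratio appreciably towards 1, and would give that estimate more weight.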